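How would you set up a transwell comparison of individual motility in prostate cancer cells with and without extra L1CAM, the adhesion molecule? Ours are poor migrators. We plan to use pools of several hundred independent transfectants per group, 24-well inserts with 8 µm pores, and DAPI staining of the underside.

People will warn you about clonal quirks, but your large pools average those out. The subtler issue is that your treatment may change two things that feed one number, and the unwanted effect can outweigh the wanted one. When children memorise answers to sums, forgetting can even seem to run backwards if the easier answers get the longer waits.

For you, the unwanted effect is cells gripping each other. Pack the insert and leave it overnight, and L1CAM cells may stay on top, probably as aggregates, looking slower even if each is faster. Evidence for that reversal is limited to one line, but checking is cheap.

Seed only about 2 × 10⁴ per insert, however poorly they migrate. Test both pools at 4, 8 and 16 hours, and fix once counts are usable, with cells still mostly single. Run 2 × 10⁵ in parallel, calculate the ratios separately, and favour the sparse result if they disagree.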